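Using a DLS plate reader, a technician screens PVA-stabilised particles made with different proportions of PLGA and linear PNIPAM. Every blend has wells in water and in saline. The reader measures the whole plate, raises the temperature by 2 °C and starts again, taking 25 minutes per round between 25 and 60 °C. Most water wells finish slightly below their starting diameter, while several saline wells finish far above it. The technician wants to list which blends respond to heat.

**1. Do the water wells show that the blends respond weakly?**

They do not settle the matter. Reading time counts towards the heating rate, which is 2/25, or 0.08 °C/min. Without crosslinks, PNIPAM particles heated this slowly can retain nearly all their diameter, even if rapid heating would halve it. Extra holding will not reveal the missing change.

**2. How should the screen be repeated?**

Keep concentrations fixed and collect five readings at 25 °C. Heat without stops to 60 °C at roughly 10 °C/min or more, switching to a cuvette in a preheated holder if the plate cannot manage it. After about 30 seconds, collect five more. Verify cold recovery through three to five cycles. List 100 × (1 − hot diameter/cold diameter) with the measured rate and weighting. Reserve stepped plate runs for transition temperatures.

**3. What might explain the saline wells?**

Hot PNIPAM can clump for hours in salt, although this is unconfirmed for such blends. Heat a few samples at a time, read them promptly beside water controls, and report the medium and time since heating.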